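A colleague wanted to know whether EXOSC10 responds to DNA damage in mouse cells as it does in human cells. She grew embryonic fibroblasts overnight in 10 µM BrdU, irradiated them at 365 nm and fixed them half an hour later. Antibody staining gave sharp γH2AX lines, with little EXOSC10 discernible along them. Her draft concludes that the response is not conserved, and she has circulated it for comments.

The conclusion is premature, because this procedure can miss recruitment in human cells too. EXOSC10 resides mostly in nucleoli, which outshine a faint line and probably hold back protein that could otherwise reach it.

She should first look at undamaged fibroblasts. If nucleoli dominate, the essential change is to add 40 nM actinomycin D one hour before irradiating. This preferentially stops RNA polymerase I and lets EXOSC10 spread through the nucleoplasm. Support for the treatment is qualitative and comes from HeLa cells, so she should titrate to the lowest dose that dims nucleoli and brightens nucleoplasm in her fibroblasts. Too much could produce another false negative, since polymerase II inhibition impairs recruitment. Ethynyl uridine labelling will show whether nucleoplasmic transcription continues.

The repeat needs a drug-only dish to check background γH2AX and an irradiated dish without drug for comparison. She should then count the share of γH2AX lines carrying EXOSC10, in 20–30 cells per preparation over three experiments, before saying anything about conservation.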